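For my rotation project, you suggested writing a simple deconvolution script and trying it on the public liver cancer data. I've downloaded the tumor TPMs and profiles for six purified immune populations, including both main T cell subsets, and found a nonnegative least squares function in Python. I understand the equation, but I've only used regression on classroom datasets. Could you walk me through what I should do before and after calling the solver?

First put both datasets in linear TPM, undoing any log transformation, and match gene identifiers. Choose roughly 50 markers per population, including genes that separate CD4 from CD8 cells, and drop those expressed by liver or tumor cells. Align the rows in identical order.

Call scipy.optimize.nnls(A, b), where A is genes by six populations and b is one sample. Try mixtures with known proportions first, to catch coding errors.

Correlate the raw CD4 and CD8 coefficients across tumors. As a rough rule, r ≤ -0.3 suggests a few extreme genes may dominate the squared error. If so, drop each tumor's most expressed marker from all tumors and the reference, refit, and repeat until r exceeds -0.3.

For each tumor, divide the coefficients by their sum. These approximate relative RNA contributions among your six populations, not fractions of the whole tumor, and they're unreliable when that sum is tiny. Plot fitted against observed expression, and check that CD8 estimates track CD8A. If the T cell subsets still trade places when you change markers, or pruning removes the genes that separate them, report them combined.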